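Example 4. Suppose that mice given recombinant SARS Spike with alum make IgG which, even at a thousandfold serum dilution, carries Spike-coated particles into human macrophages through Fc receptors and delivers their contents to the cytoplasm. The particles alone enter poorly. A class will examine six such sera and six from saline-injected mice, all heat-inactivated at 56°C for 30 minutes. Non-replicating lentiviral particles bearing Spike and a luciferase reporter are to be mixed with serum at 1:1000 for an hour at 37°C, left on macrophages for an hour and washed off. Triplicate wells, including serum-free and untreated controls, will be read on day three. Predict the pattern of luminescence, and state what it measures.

During the first hour, immune IgG coats the Spike-bearing particles, allowing macrophage Fc receptors to capture them. Heating at 56°C inactivates complement while leaving IgG functional, so this route is preserved. Neutralisation could in principle oppose uptake, but cytoplasmic delivery is stipulated at this very dilution.

One concern is that macrophages restrict lentiviral reverse transcription, notably through SAMHD1. This would have to suppress expression to background to hide the effect. The restriction is usually partial and applies to all wells, and luciferase detection is sensitive, so it should reduce the signal without changing the ranking. Luciferase carried in with the inoculum should contribute little after washing and three days of culture.

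The six immune sera should therefore give clearly higher luminescence, with some variation between mice. Saline-control sera and serum-free particles should give similar low readings, at or slightly above the background of untreated cells. The light measures antibody-enhanced, single-round transduction, comprising entry, reverse transcription and reporter expression, and so serves as a proxy for entry. It does not measure SARS coronavirus replication, progeny release or worsened disease.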